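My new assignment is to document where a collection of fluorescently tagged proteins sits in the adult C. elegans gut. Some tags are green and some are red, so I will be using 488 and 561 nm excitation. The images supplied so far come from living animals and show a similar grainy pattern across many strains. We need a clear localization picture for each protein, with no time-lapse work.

That shared graininess suggests gut autofluorescence, which live imaging will keep recording. Plain water at 95°C nearly removes it, so I'll sort the strains by location first. Proteins anchored in plasma, nuclear or autophagic membranes get a short hot-water treatment, lasting seconds to a minute, followed by prompt cooling. Soluble, peripheral membrane, nuclear interior and mitochondrial proteins stay live because heat dims or disorganizes them. As the evidence is sparse, I'll check every fixed reporter's pattern and brightness against living siblings, with untagged controls. Heat reshapes the lumen, so I'll judge its form live.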